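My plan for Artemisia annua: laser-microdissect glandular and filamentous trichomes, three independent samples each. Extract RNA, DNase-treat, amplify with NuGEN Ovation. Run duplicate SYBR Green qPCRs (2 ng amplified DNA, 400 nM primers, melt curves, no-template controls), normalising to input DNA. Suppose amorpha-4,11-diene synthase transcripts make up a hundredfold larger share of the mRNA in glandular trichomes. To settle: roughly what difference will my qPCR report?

Normalising to input assumes that 2 ng of amplified DNA represents a similar amount of mRNA in both trichome types. Differences in ribosomal, plastid or nonspecific product could shift that, but both samples undergo the same chemistry, and I would expect a bias of roughly twofold or less. Erasing your difference would require the glandular product to contain about a hundred times less mRNA-derived material, which is implausible with reasonably intact RNA. Sequence-specific amplification bias should largely cancel, since you are comparing the same amplicon.

Dissection purity also matters, because 1% glandular mRNA in the filamentous sample would roughly halve the ratio. However, the two types are visibly distinct and individually collected, so careful dissection should keep this modest. Very few starting copies could make the filamentous values noisier, but this synthase is abundant in glands, so a hundredth of that level should remain measurable.

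Expect roughly a hundredfold higher signal in glandular trichomes, with amplification about 6.6 cycles earlier at near-perfect efficiency. Anything from roughly 50-fold to 200-fold would fit your supposition. That measures the transcript's share of the material, which is what you asked about, and the plan is suitable for it.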